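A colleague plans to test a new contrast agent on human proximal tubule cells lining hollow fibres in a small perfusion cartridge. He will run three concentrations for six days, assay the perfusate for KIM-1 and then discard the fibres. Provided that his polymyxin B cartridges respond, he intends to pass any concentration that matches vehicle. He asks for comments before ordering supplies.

Accepting a flat marker once the positive control responds is the usual practice, but it assumes that the contrast agent would announce its damage as polymyxin B does. In perfused human tubule chips, C14 benzalkonium chloride can kill cells with no clear KIM-1 rise despite a working control. Whether this agent does so in hollow fibres needs checking, and the evidence is in the fibres he means to discard.

He should keep them from every concentration and stain with calcein AM, ethidium homodimer-1 and Hoechst 33342, opening them for imaging if necessary. He should count dead cells and nuclei in at least three random regions per fibre, with cartridges as replicates. Total nuclei must be compared with vehicle, because cells washed away leave nothing to stain. He should also measure the agent entering and leaving, using a cell-free cartridge to estimate losses to the apparatus.

I would approve the plan with those additions, passing a concentration only when exposure is verified and both the counts and KIM-1 show no injury.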